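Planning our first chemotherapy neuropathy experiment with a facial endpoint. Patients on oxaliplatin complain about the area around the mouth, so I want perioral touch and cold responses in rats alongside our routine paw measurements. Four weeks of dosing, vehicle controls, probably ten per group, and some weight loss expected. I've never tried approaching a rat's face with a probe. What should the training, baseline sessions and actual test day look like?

I'd test them unrestrained in a small wire cage, after two weeks of training so that an approaching probe doesn't itself cause withdrawal. Rats can also be trained to expose the chin while eating from your fingers, but I'd avoid that here, since it involves overnight fasting and oxaliplatin's effect on appetite could shift thresholds.

- For training, handle daily for a week, with 10 to 15 minutes in the cage. In week two, introduce the probe slowly from the side, progressing to light touches.
- Take three baselines on separate days, average the last two, and balance groups on those values.
- On test days, allow 30 minutes in the room and 15 in the cage. Touch the skin beside the mouth, avoiding whiskers, with ascending filaments (roughly 0.4 to 26 g). Apply each five times, about 20 seconds apart, taking three withdrawals or face swipes as threshold. Test paw touch next.
- Do cold last. Touch the same skin with a metal probe at about 10°C for up to five seconds, three times, minutes apart, and score withdrawal and wiping. Include a skin-temperature probe to control for contact. Acetone is simpler, but its smell provokes responses.

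Test weekly before dosing, blinded and at a fixed hour. Add a session 24 hours after the first dose to catch acute cold sensitivity, which is what patients mostly describe around the mouth.

Record weight and activity, since sick rats can look insensitive, and agree weight loss limits beforehand. Practise on a few spare rats first.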